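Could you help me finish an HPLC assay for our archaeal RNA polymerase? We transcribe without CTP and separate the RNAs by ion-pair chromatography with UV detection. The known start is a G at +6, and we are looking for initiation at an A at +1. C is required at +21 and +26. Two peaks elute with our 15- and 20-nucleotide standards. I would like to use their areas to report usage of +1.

Establish the later peak's 5′ end first. RNA from +6 that leaks past +21 and stops at +26 is also 20 nucleotides long and may coelute, so that area gives only a maximum for +1.

Repeat the reaction with γ-32P GTP to tag the downstream 5′ ends, without phosphatase and alongside an inactive-enzyme control. Collect and count both peaks. Multiply their long-to-short count ratio by the moles of 15-mer, and reassign that amount of 20-mer to +6. Meanwhile, quote +1 usage as anywhere from zero to its apparent value.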